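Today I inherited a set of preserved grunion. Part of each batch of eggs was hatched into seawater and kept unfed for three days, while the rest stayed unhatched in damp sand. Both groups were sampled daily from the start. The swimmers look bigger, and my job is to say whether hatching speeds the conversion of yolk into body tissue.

A quick size comparison could credit yolk with growth that came from food. The swimmers could swallow microbes and debris even in clear seawater, which the embryos could not reach. I don't know that they did, so I will inspect both groups' guts under the microscope, recording yolk, foreign particles and feces separately. Only samples predating ingestion can support a yolk claim, since clearing a gut leaves food-built tissue behind. If the size gap opens later, I will report greater growth in seawater, possibly from yolk use, feeding or both.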